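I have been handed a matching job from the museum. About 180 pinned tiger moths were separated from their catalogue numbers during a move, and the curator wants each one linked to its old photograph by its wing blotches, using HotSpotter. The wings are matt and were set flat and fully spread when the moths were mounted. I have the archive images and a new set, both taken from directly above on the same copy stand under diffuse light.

Will the software be seeing pigment here, or something that changes between pictures? With live frogs, gloss and shadows from bumpy skin create false features, and folded legs hide markings, which is why I would have them held underwater with their legs drawn back. These wings, though, are flat, matt and fixed open. They have no appreciable shine or relief, and they show the same area every time. The ordinary dry photographs will do. I will select the wings, orient the images alike, run the queries and confirm each proposed match by eye.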